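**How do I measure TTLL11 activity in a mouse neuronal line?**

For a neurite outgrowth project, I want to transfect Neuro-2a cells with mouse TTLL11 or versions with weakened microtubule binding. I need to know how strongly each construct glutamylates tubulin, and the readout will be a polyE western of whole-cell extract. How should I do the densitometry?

Find α- and β-tubulin with subunit-specific antibodies first. In TTLL11-transfected HEK293T cells, an unidentified polyE band lies between them and persists with the binding mutants I594W and R601E, even as tubulin modification drops sharply. Counting it, or calling it β, can hide the defect.

Your mouse system may differ, so check on a gel that separates the subunits well. If nothing lies between them, confirm that both fade with a known binding-defective control, since an extra band could overlap either. Then quantify only α and β, leaving out anything in between.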